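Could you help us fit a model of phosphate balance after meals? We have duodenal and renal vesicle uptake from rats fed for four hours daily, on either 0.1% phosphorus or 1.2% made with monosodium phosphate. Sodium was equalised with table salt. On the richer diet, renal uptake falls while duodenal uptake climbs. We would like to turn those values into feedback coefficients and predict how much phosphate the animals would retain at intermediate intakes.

Hold off on the intestinal coefficient, because even its sign is uncertain. Monosodium phosphate added acid that table salt did not, so your model would assign the whole dietary effect to phosphate. With pH-matched food, intestinal uptake may instead fall. Support for this is modest and other labs report varied outcomes, so test it first.

Make new diets at pH 7.2. Per kilogram of base, begin with 18.9 g K2HPO4 and 8.1 g NaH2PO4 for 0.6% phosphorus, and 41.3 g and 17.7 g for 1.2%. Adjust these and the base to the same reading in identically prepared slurries. Equalise sodium and potassium, and monitor bicarbonate and urine pH.

Run your original high-phosphate diet alongside them, keeping the feeding window and sampling time fixed. If uptake climbs only on the original, leave positive phosphate feedback out of the model. If it also climbs on the blend, that term has support.

Fit both coefficients to the matched series, using phosphorus actually eaten. To predict retention, also collect faecal and urinary balance data, because vesicles miss paracellular absorption.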